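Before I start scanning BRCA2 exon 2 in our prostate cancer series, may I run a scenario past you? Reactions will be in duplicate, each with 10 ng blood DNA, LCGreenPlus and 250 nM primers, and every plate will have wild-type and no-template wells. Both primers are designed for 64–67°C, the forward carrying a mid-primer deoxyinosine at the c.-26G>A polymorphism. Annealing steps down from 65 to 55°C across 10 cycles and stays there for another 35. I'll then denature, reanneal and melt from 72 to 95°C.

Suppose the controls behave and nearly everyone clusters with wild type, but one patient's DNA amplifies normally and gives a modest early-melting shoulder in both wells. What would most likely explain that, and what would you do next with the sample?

An early shoulder in both wells, with normal amplification, looks like heteroduplexes melting ahead of the matched strands, so my first thought is a heterozygous variant between the primers.

Could the inosine be distorting things in a c.-26 heterozygote? It pairs somewhat better with C than with T, so it could slightly favour one allele. But it sits mid-primer, away from the extending end, and 35 cycles anneal roughly 10°C below the design temperature, so both alleles should prime well. Even a 70:30 imbalance would give 42% heteroduplexes, against 50% at best. Nor can the polymorphism itself create the shoulder, because the primer overwrites that position in products from both alleles.

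I'd therefore Sanger sequence a fresh product from that patient in both directions, then classify whatever turns up, since melting can't tell you whether a change is benign or pathogenic. A real heterozygous sequence variant remains much the likeliest explanation.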